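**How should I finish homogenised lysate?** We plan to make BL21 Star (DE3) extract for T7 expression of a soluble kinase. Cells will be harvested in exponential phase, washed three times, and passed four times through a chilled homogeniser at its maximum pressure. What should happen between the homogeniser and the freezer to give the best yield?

**Best answer:** You've chosen the top setting without trying a milder one, and useful output often peaks well below maximum force. Soil bacteria can show fewer induced mutants after heavy ultraviolet exposure than after light exposure, probably because too few survive. Your four passes could similarly leave you with weaker extract.

With sonication, this strain can be frozen directly after about 540 J/ml. At about 1,070 J/ml it loses activity, and a warm incubation, called run-off, helps restore it. For homogenisers that is only a suspicion, so test both factors together.

Prepare gentle, intermediate and maximum-force lysates. Add DTT to 3 mM and spin cold at 12,000 × g for 10 minutes. Freeze half of each supernatant, and give the rest an hour at 37°C and another spin. Assay in triplicate, and keep the combination giving the most soluble kinase.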